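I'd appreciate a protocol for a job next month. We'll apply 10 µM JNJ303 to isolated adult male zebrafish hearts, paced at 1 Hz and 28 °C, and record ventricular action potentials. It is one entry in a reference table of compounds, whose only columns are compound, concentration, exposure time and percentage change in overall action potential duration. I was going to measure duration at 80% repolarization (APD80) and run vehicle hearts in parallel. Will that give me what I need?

Yes, it will. JNJ303 causes trouble in zebrafish when its prolongation is taken as evidence of IKs, since 10 µM barely blocks the expressed zebrafish Kv7.1/KCNE1 channel. Your table asks only how much the action potential lengthens and assigns no current. APD80 with time-matched controls measures exactly that.

1. Assign hearts at random to drug or vehicle, and interleave the groups across recording days. Use the same solvent concentration in both.
2. Let each heart settle at 28 °C and 1 Hz until its action potentials are stable. Confirm that every stimulus captures, because duration depends on rate.
3. Record a baseline. Measure APD80 from the upstroke to the point of 80% repolarization, averaging several consecutive beats. Apply the same measurement rule to every trace.
4. Switch to 10 µM JNJ303 or vehicle. Record at fixed times, such as 10, 20 and 30 minutes, and choose beforehand which time goes in the table. Keep the recording region as consistent as you can.
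5. For each heart, calculate percentage change as 100 × (APD80 at that time − baseline APD80) / baseline APD80.
6. Subtract the vehicle group's mean percentage change from the drug group's mean at the same time. This matters most for accuracy, because an isolated heart can drift during a recording even without a drug.
7. Give that difference with a confidence interval, treating each heart as one replicate. Repeated beats improve the estimate for a heart but do not increase your sample size.

State the sex, temperature and pacing rate in the table legend so that readers know which conditions the numbers describe. Keep those conditions and the exposure time consistent across compounds wherever possible.

You should expect JNJ303 to prolong APD80 in this preparation, and you need no additional blockers or channel recordings to quantify it. Go ahead with your design and enter the vehicle-corrected prolongation.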